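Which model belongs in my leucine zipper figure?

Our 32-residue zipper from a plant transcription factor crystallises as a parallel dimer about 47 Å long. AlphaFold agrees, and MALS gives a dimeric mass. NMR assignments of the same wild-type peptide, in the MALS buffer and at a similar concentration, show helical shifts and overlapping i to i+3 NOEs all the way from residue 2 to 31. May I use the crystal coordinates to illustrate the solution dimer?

Data like these arise when two continuous helices wrap around each other both in the lattice and in the tube. A crystal, a prediction and a mass can mislead when the chains instead turn back in solution, forming a shorter four-helix dimer of equal weight. That possibility normally calls for measuring length and thickness by X-ray scattering.

However, a hairpin needs a turn, and your solution NMR shows unbroken helix throughout. Go ahead with the crystal coordinates, and cite the NMR and MALS in the legend.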